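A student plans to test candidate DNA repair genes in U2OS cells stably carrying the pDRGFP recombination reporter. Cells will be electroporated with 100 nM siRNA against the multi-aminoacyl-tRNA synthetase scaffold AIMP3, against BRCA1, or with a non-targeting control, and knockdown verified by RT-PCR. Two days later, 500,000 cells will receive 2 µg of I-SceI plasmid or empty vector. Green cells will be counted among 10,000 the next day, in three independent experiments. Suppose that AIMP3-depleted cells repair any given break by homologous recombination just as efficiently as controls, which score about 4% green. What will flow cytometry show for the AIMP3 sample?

The green fraction depends on how many cells receive plasmid, how many reporters are cut, how those breaks are repaired, and whether enough GFP accumulates for detection. Only repair is stipulated to be equal, so the question is whether AIMP3 depletion appreciably changes the other steps.

The main candidate is slower protein synthesis. AIMP3 associates with methionyl-tRNA synthetase and helps deliver initiator tRNA, so its loss could reduce both I-SceI and GFP production. A readout after only one day would be sensitive to a substantial delay. However, AIMP3 is a small, non-catalytic accessory subunit, the synthetases can charge tRNA without it, and siRNA leaves residual protein. I-SceI is strongly expressed from many plasmid copies, and cells are scored as above or below a gate, so somewhat dimmer cells mostly still count. Halving the green fraction would probably require a marked loss of translation, whereas a mild one is more likely here.

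Depleted cells could also take up plasmid less well. The non-targeting control shares the electroporation and siRNA load, and cell numbers are matched at transfection, so a large difference would require AIMP3-specific sickness, which nothing given suggests.

The AIMP3 sample will most likely show close to 4% green, or roughly 400 cells per 10,000, perhaps with a slight dip. Empty-vector samples should be near zero, and BRCA1 depletion should give a clear reduction. If AIMP3 unexpectedly scores much lower, a parallel transfection with a constitutive GFP plasmid would help distinguish poor delivery or expression from defective repair.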